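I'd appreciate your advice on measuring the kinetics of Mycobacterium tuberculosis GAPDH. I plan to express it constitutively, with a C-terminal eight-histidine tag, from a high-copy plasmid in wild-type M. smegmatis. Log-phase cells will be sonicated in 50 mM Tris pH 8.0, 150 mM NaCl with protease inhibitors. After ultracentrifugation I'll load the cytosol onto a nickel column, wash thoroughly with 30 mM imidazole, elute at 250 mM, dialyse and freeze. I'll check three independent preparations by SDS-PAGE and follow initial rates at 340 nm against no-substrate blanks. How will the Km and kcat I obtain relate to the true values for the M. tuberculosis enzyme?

GAPDH is a tetramer, and a nickel column retains the whole assembly even if only some subunits carry a tag. Wild-type M. smegmatis makes abundant GAPDH of its own, closely similar in sequence to the M. tuberculosis enzyme. Made in the same cytoplasm, the two should form mixed tetramers, which a 30 mM imidazole wash will not separate.

High-copy expression dilutes the host subunits but is unlikely to make them negligible. As a rough illustration, if they make up a fifth of the pool and assembly is random, only about 40% of tetramers will be purely M. tuberculosis. All three preparations would share this contamination, and subunits so close in size may appear as one band or a tight doublet on SDS-PAGE.

Your Km and kcat will therefore probably describe a mixture of hybrid enzymes. They could be near the true values, given the similarity of the proteins, but your measurements cannot establish that or reveal the direction of any error. Host subunits contribute their own activity, and because GAPDH subunits influence one another, a simple correction would be unreliable.

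Quantify species-specific peptides by mass spectrometry to measure the host contribution. For constants you can assign to the M. tuberculosis enzyme, use an M. smegmatis strain whose gap gene is replaced by your tagged version, or express it in attenuated M. tuberculosis H37Ra, where the native subunits have the same sequence.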